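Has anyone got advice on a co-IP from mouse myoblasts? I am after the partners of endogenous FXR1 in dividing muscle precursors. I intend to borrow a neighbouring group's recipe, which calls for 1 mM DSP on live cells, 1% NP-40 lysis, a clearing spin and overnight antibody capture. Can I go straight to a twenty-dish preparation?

What stands out is millimolar DSP on a close relative of FMRP. In a cultured human line, 0.5–1 mM DSP moves most of an N-terminal FMRP fragment into the pellet, with a similar shift for endogenous FMRP. Around 10 µM keeps the fragment largely soluble. For mouse FXR1, regard the same loss as possible, which justifies a pilot before twenty dishes.

Treat one dish each with zero, 10 µM and 1 mM DSP in PBS for 30 minutes at room temperature. Quench with 20 mM Tris, pH 7.5, for 15 minutes, lyse and spin. Blot matching shares of pellet and supernatant for FXR1 on a reducing gel.

Soluble FXR1 at 1 mM lets you keep the borrowed dose. A DSP-dependent shift calls for titrating down through 0.5–100 µM, whereas pelleting in untreated cells calls for different lysis.

Next, compare recovery of a known partner against a no-DSP pull-down, trying an intermediate dose or dropping DSP if there is no gain. Scale up the condition that keeps FXR1 soluble and recovers that partner best.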